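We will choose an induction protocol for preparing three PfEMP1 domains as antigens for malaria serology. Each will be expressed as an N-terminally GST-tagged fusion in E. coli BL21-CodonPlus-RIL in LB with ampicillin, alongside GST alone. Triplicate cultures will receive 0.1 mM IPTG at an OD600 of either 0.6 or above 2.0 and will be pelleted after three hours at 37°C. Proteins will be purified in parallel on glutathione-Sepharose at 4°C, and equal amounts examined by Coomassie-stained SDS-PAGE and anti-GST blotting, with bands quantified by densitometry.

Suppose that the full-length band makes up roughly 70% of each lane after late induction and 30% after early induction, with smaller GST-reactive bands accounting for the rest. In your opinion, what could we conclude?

Because GST is at the N-terminus, any product with a folded tag can bind the resin, whether or not the PfEMP1 portion is complete. The smaller GST-reactive bands are therefore most likely fusions lacking C-terminal sequence. With equal protein loaded, the shift from 30% to 70% represents a little more than twice as much intact antigen per microgram.

Could proteases have generated those fragments during purification? To explain the difference, they would have to cut much more in the early-induced lysates. Yet both sets come from the same strain and are purified in parallel at 4°C, and BL21 is deficient in the Lon and OmpT proteases. Some clipping may occur in both, but there is little reason to expect a forty-point gap favouring the denser cultures. The bands cannot distinguish incomplete translation from degradation within the cell, but choosing a protocol does not require that distinction, since you are measuring the quality of the material you would actually use.

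That quality matters for serology, because truncated molecules lack C-terminal epitopes and contribute proportionally more GST to each coated well. Your GST-only preparation marks the position of free tag on the gel and supplies the background control for the sera. Use the Coomassie densitometry for the proportions and the blot to identify the bands. These figures describe composition, so yield per litre would come from the total protein recovered.

With the difference holding across the triplicates for each domain, you can conclude that late induction gives a substantially higher proportion of full-length fusion protein. Prepare the antigens by inducing at an OD600 above 2.0 with 0.1 mM IPTG for three hours at 37°C.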